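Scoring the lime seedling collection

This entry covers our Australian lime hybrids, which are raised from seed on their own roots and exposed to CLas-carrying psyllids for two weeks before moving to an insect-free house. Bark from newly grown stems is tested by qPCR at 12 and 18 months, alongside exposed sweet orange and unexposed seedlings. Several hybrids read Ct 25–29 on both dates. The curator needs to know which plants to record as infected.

1. Check for an attached source. Stem readings mislead when an infected rootstock or inoculum graft can keep supplying bacteria. These seedlings have neither, so read their bark normally.
2. Confirm that exposed sweet orange is positive and unexposed seedlings are negative, to validate the challenge and check for contamination.
3. Score Ct up to 34 as positive and above 36 as negative. Repeat intermediate readings because they are ambiguous.
4. Record the repeatedly positive hybrids as infected. Continuing import cannot explain a persistent signal in stems grown long after exposure.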